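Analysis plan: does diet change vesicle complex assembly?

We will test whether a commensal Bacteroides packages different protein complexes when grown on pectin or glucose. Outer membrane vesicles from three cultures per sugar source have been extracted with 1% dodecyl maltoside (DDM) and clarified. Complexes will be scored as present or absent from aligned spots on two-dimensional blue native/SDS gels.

Smearing, possibly caused by lipid that clarification leaves behind, could make a complex appear absent. Before adding dye, we will therefore dilute each extract about tenfold in cold native buffer with 0.5% DDM and reconcentrate it to its starting volume on a 100 kDa regenerated cellulose ultrafilter. Because evidence for this wash is narrow, we will first compare equal protein loads with and without it, checking for sharper spots, losses and dissociation. Both growth conditions will then receive identical handling, and unresolved regions will be scored as indeterminate.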